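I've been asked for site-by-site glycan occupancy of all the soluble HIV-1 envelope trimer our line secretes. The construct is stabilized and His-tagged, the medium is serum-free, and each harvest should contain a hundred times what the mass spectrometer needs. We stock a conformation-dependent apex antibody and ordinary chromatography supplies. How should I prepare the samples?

Having enough protein is the usual worry, but a hundredfold surplus settles that. What matters more is that I must describe a whole population from whatever I recover, and recovery that favours certain members changes the answer. Rinsing salt from soil minerals also removes their more easily released carbon, leaving an underestimate of what they held.

The antibody would be my rinse, letting unrecognised trimers wash away. If these lack more glycans, possibly along with folding defects, I'd credit the cells with overly complete glycosylation. Such antibodies can add around 20 percentage points or more to occupancy, even far from their binding site.

I'll therefore capture through the tag on nickel, remove monomers and dimers by size exclusion, and check the trimer on a native gel. Doing this for two independent productions gives my reported estimate. An antibody-purified portion of each, analysed identically and labelled separately, should show which sites depend on the route.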